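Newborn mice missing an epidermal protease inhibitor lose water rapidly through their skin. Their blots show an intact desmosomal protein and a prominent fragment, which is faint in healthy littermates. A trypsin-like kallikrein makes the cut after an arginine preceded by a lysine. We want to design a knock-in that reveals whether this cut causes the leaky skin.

Mutate that arginine alone, preferably to glutamine. The reason follows from how the bands and the leak arise.

Suppose intact protein I is cut at rate kI and fragment F is cleared at rate dF. At steady state, r = F/I = k/d. With similar clearance across genotypes, excess cutting is proportional to r_disease − r_healthy. Measuring the knock-in on the disease background, on the same blot, therefore gives:

Suppression = (r_disease − r_knockin)/(r_disease − r_healthy).

If one substitution brings suppression near one, changing the lysine has little excess left to remove. Yet leakage reflects both excess cutting and any function lost through editing. The second change can thus gain almost nothing while making a null-like mouse.

Neither r nor normal abundance, localization and dimerization establishes function. Hence compare otherwise normal homozygotes with wild-type, substrate-null and kallikrein-null mice for survival, histology and water loss. Matching the substrate null rules out a rescue test, while matching the kallikrein null suggests necessary cleavage. Experience covers only one protein, so expect possible defects and score rescue before they begin.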